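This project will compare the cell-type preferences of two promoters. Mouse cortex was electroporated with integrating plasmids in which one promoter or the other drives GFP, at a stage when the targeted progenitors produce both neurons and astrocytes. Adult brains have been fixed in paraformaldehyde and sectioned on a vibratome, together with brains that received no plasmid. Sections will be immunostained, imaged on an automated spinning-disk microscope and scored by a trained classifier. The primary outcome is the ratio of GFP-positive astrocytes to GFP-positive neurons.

Staining conditions will be settled before the classifier is trained. Routine anti-GFP labeling of fixed brain can show neurons clearly while missing astrocytes that also express the reporter, probably because aldehydes obscure the epitopes. A classifier would inherit that error, and a broadly active promoter would appear neuronal.

Each brain, including the plasmid-free controls, will supply pairs of consecutive sections. One member will be heated before blocking (80°C, 15 minutes, 0.1 M Tris at pH 8.0 with 50 mM glycine), cooled and rinsed. Its partner will remain unheated. Neither detergent nor room-temperature glycine will be accepted as a substitute. Both will receive anti-GFP with NeuN or S100β, since heat may weaken native fluorescence.

Acquisition settings will be locked, with cutoffs drawn from controls of the same treatment. We will compare the proportion of S100β cells containing GFP within pairs. Heating will be adopted for both promoters if that proportion rises for either, provided controls remain blank and tissue and markers survive. Because the supporting evidence is narrow, we will retain routine staining if neither gains.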